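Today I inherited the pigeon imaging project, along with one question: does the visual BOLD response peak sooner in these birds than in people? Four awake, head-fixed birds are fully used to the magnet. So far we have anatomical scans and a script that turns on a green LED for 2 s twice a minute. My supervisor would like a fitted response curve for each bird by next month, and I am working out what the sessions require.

A curve like this comes from averaging many trials, and each counts equally whether the eyes were open or shut. Habituated pigeons nap in darkness, so the LED alone would probably give me a shrunken curve with an uncertain peak. The size of that loss is not established, though pilot eye video would show how often ours nap.

I therefore want thirsty birds, with approved overnight water withdrawal and free access afterward. Each flash will bring 0.2 ml to a beak cup for 1 s, unconditionally. Rigid fixation keeps the skull still while they swallow. A reference-subtracted jaw sensor will tell me if drinking stops, in which case I check for sleep or satiety.

Because rewarded cues recruit many areas, I will stay within the entopallium, selected from a separate first run. I will fit its mean percent change with the stimulus boxcar convolved with A[g(t; α1, β1) − c·g(t; α2, β2)], where g is a gamma density with shape α and rate β. My starting pairs are (7.7, 1.74) and (11.5, 0.74), with c = 0.25.

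Claiming purely visual timing would also take light-only and water-only probes with eye monitoring.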